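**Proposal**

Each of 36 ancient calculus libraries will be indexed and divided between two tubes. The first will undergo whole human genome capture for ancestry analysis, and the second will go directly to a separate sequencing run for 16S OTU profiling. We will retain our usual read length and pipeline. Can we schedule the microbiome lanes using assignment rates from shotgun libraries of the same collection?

**Review**

At first sight, this applies an old yield to a workflow with a new step, which can produce an unnoticed shortfall. Whole human genome capture can indeed leave calculus with its usual 16S proportion but only about half its usual OTU assignment rate, though with similar phylum profiles.

Whatever the unknown cause, the loss requires that the profiled reads come from captured material. These come from the second tube, which never meets the baits. They are ordinary shotgun reads, so the collection's shotgun rates are the right basis. Schedule the lanes at the usual depth, with no allowance for capture.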